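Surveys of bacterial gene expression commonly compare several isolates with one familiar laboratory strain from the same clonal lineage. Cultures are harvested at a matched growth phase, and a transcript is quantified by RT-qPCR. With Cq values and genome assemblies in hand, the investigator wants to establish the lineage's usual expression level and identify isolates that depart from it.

The laboratory strain may itself be the outlier. Such strains are often chosen for easy transformation, which can mean that they lack a restriction-modification system and its accompanying methylation. Clonality offers no assurance, because these systems are often mobile. For example, SagCOH1II occurs in roughly 90% of CC17 group B streptococci and increases nanR transcription. BM110 lacks it and resembles a deletion mutant.

Begin by comparing intact restriction-modification genes in the reference and the isolates. Confirm activity with an enzyme blocked by the methylation, which should cut only noncarrier DNA, and look for the motif just upstream of the target. At prevalence p, expect np carriers among n independent isolates. Choose dilutions by titrating cDNA from a carrier and a noncarrier, remembering that an F-fold increase lowers Cq by log2(F) at full efficiency. Run both controls each time, and compare normalized expression by carriage, with isolates as replicates.

Most genes are unaffected, and the causal evidence for nanR comes from one background. Direction and size must therefore be measured for each new target.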